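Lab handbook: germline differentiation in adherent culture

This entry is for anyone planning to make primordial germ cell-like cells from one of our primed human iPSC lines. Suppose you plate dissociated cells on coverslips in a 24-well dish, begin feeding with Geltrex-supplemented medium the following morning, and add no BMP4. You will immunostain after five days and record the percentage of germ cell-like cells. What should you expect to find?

Expect mainly epiblast-like cysts or amniotic tissue, without germ cell-like cells, although a next-day overlay need not fail in every line. By contrast, an overlay given 2 hours after plating yields a few percent germ cell-like cells by day 3, together with amnion-like cells, and works in several embryonic and induced lines. Timing probably contributes, but the two procedures also differ in the day of scoring and in whether the overlay coincides with ROCK inhibitor. Set up your first run as follows.

1. Prepare one cell suspension for early and late wells, with coverslips for two fixation days in each group. This keeps differences in the starting cells out of the comparison.
2. Plate 30,000 cells/cm² on a 1% Geltrex coat, in mTeSR containing 10 µM of the ROCK inhibitor Y-27632. Write down the time, since both overlays are counted from it.
3. At 2 hours, give the early wells medium with 4% (v/v) Geltrex, still containing Y-27632. This is the key departure from the overnight plan. Follow it exactly, because it is the complete schedule that is known to work.
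4. At 24 hours after plating, move all wells to 4% Geltrex medium without Y-27632, and replace it daily. The groups are then treated identically from here on.
5. Fix both groups on day 3 and on day 5. Matching the days prevents you from mistaking culture age for an effect of the schedule.
6. Stain for TFAP2C, NANOG and SOX17, and report cells positive for all three as a fraction of all cells. Cyst shape cannot tell you whether these cells are present.

If the late wells catch up, waiting merely delays induction. If neither group has positive cells, check the line, the matrix and the staining. If the early wells are clearly ahead on both days, make the whole early schedule your routine for that line.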